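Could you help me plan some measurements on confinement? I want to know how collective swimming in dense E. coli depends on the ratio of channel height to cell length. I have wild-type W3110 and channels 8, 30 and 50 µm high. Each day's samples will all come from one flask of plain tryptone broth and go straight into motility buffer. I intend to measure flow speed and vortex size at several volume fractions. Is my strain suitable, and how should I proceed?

Your strain is suitable. Strain choice becomes an issue when cells are lengthened with cephalexin, which can greatly increase clumping in wild-type W3110 and so mix up length with stickiness. For that job, one starts with the Antigen 43 deletion, Δflu, at both lengths and confirms that the suspensions stay dispersed.

Your cells all grow in plain broth, and you vary the ratio by changing the channel. There is no drug treatment to make one sample stickier than another. Untreated Δflu cells show much the same collective motion as their parent, so the deletion would gain you little.

1. Grow W3110 in tryptone broth at 34 °C and harvest at an OD600 of 0.7 each day.
2. Wash the cells gently into motility buffer and concentrate them into one stock. Avoid harsh pipetting, which can shear flagella.
3. Dilute a little of the stock to measure swimming speed, cell length and cell width.
4. Calculate the stock's volume fraction as cells per unit volume multiplied by mean cell volume, and prepare your dilution series.
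5. Load each dilution into all three channel heights. Vary the loading order between days so that height is not tied to the age of the sample.
6. Let the flow from loading stop, then film at mid-height after the same delay in every channel.
7. Extract velocity fields with the same settings throughout. Take the root-mean-square velocity as the flow speed, and use the decay of the spatial velocity correlation as a measure of vortex size.
8. Repeat with independent cultures, and plot both quantities against volume fraction for each height.

Go ahead with your wild type, and read the differences between channels at equal volume fraction as effects of confinement.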